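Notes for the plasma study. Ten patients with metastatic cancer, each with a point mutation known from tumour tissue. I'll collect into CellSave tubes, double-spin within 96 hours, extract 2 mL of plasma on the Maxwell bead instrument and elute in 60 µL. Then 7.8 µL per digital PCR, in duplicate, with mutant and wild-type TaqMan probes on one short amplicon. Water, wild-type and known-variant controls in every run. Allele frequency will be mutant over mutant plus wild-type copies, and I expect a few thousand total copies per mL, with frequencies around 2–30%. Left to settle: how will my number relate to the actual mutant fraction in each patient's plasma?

Because the result is a ratio, losing DNA changes its expected value only if the two alleles are lost unequally. Beads cannot distinguish a single base substitution. They can discriminate by length, and tumour fragments tend to be somewhat shorter, but the size distributions overlap extensively. Halving the apparent frequency would require mutant recovery to be roughly half that of wild type, which is implausible with cell-free DNA chemistry and one short amplicon.

Leukocyte lysis could dilute the mutant fraction with wild-type DNA. Halving it would require doubling the total DNA, whereas CellSave preservation and double spinning within 96 hours should keep such release small.

Counting is the more relevant limit. At roughly 3,000 copies per mL, 2 mL supplies 6,000 copies, and the duplicates sample 15.6 of 60 µL, or about 1,560 copies before losses. A 2% sample then contributes about 31 mutant copies and a 30% sample about 470. Even if only half are recovered and read, missing the mutation is very unlikely.

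The measured frequency should therefore be an essentially unbiased estimate of each patient's plasma mutant fraction, with no correction for extraction yield needed. Using pooled, Poisson-corrected counts, rough 95% ranges are 1.3–2.7% for a true 2% and 28–32% for a true 30%, widening about 1.4-fold if half the copies are lost. Extraction losses will lower absolute copies per mL while leaving the fraction essentially intact.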